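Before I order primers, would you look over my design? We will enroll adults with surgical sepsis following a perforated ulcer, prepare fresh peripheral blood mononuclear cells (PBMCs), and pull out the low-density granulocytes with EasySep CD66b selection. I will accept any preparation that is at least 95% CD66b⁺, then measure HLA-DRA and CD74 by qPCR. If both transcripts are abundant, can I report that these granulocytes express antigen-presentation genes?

Most people would start by tightening the purity cutoff, but that cannot tell you whose RNA you have. In adults with surgical sepsis, EasySep CD66b selection from fresh PBMCs collects CD66b-low CD14⁺ monocytic cells along with CD66b-high granulocytes, and both count as CD66b⁺. Monocytic cells could supply either transcript.

Take aliquots from your first few preparations, block Fc receptors, and stain for viability, CD66b and CD14. Set the CD66b boundary with a tube lacking only that antibody. Gate live singlets broadly enough to retain monocytes, then count the CD14⁺ CD66b-low cells, including those below the boundary.

Judge that fraction against your targets. Monocytes normally express these genes far more strongly than resting neutrophils, so even a small fraction could matter.

If its contribution is negligible, proceed with CD14 in your routine panel. Otherwise, report both proportions and assign the transcripts to "CD66b⁺ cells from PBMCs." To pursue the granulocyte claim, first try sorting CD66b-high CD14⁻ cells, and recheck composition, recovery and activation before running the qPCR.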